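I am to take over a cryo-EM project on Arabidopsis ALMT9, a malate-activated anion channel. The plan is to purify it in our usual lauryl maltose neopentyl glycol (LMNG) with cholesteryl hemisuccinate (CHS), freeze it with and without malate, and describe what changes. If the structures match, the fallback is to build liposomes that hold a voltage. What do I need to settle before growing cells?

The CHS has to go. In detergent-purified ALMT9, its succinate groups fill malate sites at the pore entry and exit, and the same lipid-plugged classes turn up at 0 and 10 mM malate. Matching maps would therefore be poor grounds for a liposome project. Seeing some malate wouldn't reassure me either, since it still binds elsewhere in the pore.

I'll extract in 2% dodecyl maltoside and exchange into 0.005% LMNG, with no CHS at any step. One final buffer gets 10 mM malate and the other gets none. Both datasets get symmetry expansion and repeated classification without alignment. I must sort on density in the pore and its side openings, the fenestrations, because the backbones can be almost indistinguishable.

In malate I should recover a narrow and a wide unplugged class, with over two thirds of particles still plugged. Perhaps CHS stops the lipids from leaving, but that is unproven, and sharper maps and deeper sorting may explain part of the gain. I'll attribute nothing to malate until I have the matched control. The CHS-free preparation goes first, and liposomes can wait.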